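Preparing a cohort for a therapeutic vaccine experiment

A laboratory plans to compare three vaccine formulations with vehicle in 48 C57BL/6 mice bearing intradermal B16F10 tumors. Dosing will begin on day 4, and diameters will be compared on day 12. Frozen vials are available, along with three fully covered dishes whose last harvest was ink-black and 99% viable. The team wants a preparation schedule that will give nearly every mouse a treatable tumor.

The schedule should begin with a frozen vial. B16F10 grown to 80–100% confluence becomes dark and dendritic and loses some of its ability to form tumors, probably through a shift toward slower, more differentiated growth. Dye exclusion cannot register this change, so the existing dishes should be discarded despite their excellent score.

Culture has the greatest bearing on success. Thaw into DMEM containing 10% serum, split initially at 50–60% confluence, and allow three to five passages. At each one, remain under 80%, which corresponds to roughly 6 × 10^6 cells on a 10 cm dish. As few as 1.5 × 10^6 may reach that limit by the next day, so determine the growth rate and meet demand with additional dishes. Examine the tube after every spin. Gray or white cells may continue, while black cells mean returning to the freezer. Darkened medium and branched cells are supporting signs.

On implantation day, shave mice aged seven to nine weeks and set aside those with gray or black skin, where active hair growth makes leakage likelier. Verify viability of 95% or more, and inject from ice within an hour. Place 2 × 10^5 viable cells in the dermis, then tug the skin gently. The bleb follows unless it lies too deep.

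By day 4, typical tumors are 2–4 mm wide, and more than nine mice in ten should carry one over 2 mm. A shortfall warrants a review of pellet shade, confluence, counting, viability and needle depth. Specify beforehand that tumors below 2 mm will be excluded before vaccine allocation, since they rarely exceed 5 mm by day 12. Group sizes should accommodate untreated diameters of about 5–15 mm at that point.

Pellet color is an indicator with modest evidence behind it, and pigment itself is not a proven cause. Laboratories using other media or sublines, or manipulating pigmentation, should first compare pellets with their own low-density cells and with the resulting tumor sizes.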